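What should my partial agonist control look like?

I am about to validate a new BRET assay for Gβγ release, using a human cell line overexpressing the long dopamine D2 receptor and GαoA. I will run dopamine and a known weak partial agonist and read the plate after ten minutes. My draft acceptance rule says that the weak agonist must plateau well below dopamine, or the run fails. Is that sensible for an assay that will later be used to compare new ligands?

That rule could fail a working assay. With overexpressed D2 and GαoA, even a very weak agonist can give essentially the same maximum as dopamine. The likeliest reason is spare receptor capacity, where coupling is so effective that modest activation uses up the signal range. I would expect a near-full curve from your control, but experience is mixed between labs, so find out which kind of system you have.

Use aripiprazole as the weak agonist. Titrate it and dopamine to about 10 µM in your GαoA assay and in an arrestin recruitment assay, reading both at ten minutes. For arrestin in HEK293 cells, you can transfect a 10 cm dish with 0.25 µg D2L-NLuc, 2 µg GRK2 and 5.5 µg YFP-β-arrestin2. Skipping GRK2 may leave only about a third of the signal. Subtract vehicle, fit the curves, and scale each maximum to dopamine's in the same assay.

If aripiprazole matches dopamine at GαoA, keep that assay for detecting agonists and measuring potencies, which still vary widely. Compare efficacy with arrestin, where plateaus range from around a tenth of dopamine's to full. Gαi1 is a poorer substitute because it distinguishes only a few partial agonists. Also resist calling a ligand biased just because it is high in one assay and low in the other.

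If aripiprazole is clearly partial at GαoA, interpret submaximal plateaus in the normal way. Send any new ligand that equals dopamine to the arrestin assay, since stronger partial agonists can still reach the top.

If dopamine itself gives no reproducible curve, troubleshoot before interpreting either compound.

Repeat the comparison whenever you change expression level, sensor or read time. For acceptance, drop the low-plateau requirement and pass runs on a reproducible dopamine window and potency, using aripiprazole to decide which assay supplies the efficacy ranking.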